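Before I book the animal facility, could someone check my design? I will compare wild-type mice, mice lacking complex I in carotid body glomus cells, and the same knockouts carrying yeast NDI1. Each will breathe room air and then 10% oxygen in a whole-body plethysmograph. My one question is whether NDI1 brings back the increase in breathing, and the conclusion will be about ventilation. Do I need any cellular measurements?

No, plethysmography will answer that. Cellular work becomes necessary when recovered function is offered as evidence of normal redox signaling. NDI1 restores oxygen sensing in these glomus cells while making matrix reactive oxygen species rise during acute hypoxia, the opposite of their usual response. Anyone making a redox claim would therefore have to compare matrix signals with and without NDI1 against wild type. Your conclusion stops at breathing, which the instrument measures directly, and it holds whichever way the matrix signal moves.

Let each mouse settle, record quiet breathing in air, give the same timed hypoxic exposure, and follow recovery. Exclude sniffing and movement. Calculate each animal's change in breathing frequency and in minute ventilation, which is frequency multiplied by tidal volume. Compare the NDI1 knockouts with the plain knockouts to test for recovery, and with wild type to judge how complete it is.

Book the facility and run the three groups as you planned.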